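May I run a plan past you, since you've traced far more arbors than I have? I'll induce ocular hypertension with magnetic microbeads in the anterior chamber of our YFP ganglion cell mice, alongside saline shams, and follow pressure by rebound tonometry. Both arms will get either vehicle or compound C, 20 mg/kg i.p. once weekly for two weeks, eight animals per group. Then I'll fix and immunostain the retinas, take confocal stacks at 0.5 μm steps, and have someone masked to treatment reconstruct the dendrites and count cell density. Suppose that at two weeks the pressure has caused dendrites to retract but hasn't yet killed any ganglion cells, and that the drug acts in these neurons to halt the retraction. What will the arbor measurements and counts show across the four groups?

Your two readouts should separate, because a ganglion cell can lose branches while its soma stays in place and remains countable. Half-micrometre steps are adequate for tracing those branches, provided each stack contains the whole arbor.

One conceivable complication is that systemic compound C, which inhibits several kinases besides AMPK, could make retinal vessels leaky and admit plasma proteins or immune cells. To change your answer, that would have to cause enough swelling or inflammation to remodel dendrites or kill neurons. There is little reason to expect so much from two weekly doses, and such damage would more likely injure arbors than imitate protection. Your drug-treated shams would reveal a general effect of that kind.

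The drug might also spare dendrites by lowering eye pressure. It would have to remove a substantial part of the elevation, which is unlikely with beads physically blocking drainage, and your tonometry would show it.

I would expect full, similar arbors in both sham groups. Bead eyes given vehicle should have less total dendritic length, fewer branches, smaller fields and fewer Sholl intersections. Bead eyes given compound C should have larger, more complex arbors than these, close to sham if treatment starts before much retraction occurs, and intermediate if it starts later. Cell density should be about the same in all four groups, since no cells have died. That pattern would show dendritic protection ahead of cell loss, while any benefit to survival would need a later time point.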